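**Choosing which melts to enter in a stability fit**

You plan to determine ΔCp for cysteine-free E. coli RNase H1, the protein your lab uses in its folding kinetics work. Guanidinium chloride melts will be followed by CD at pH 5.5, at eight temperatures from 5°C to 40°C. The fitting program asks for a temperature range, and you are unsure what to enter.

Enter the whole range. Cold melts cause trouble in the wild-type enzyme, whose apparent ΔG levels out under 15°C and lowers the fitted ΔCp. That behavior requires cysteine 63. Your protein has no cysteines, and you want its own ΔCp, so the problem does not apply.

Obtain ΔG from a two-state fit of each melt, fit the Gibbs-Helmholtz equation, and inspect the residuals as usual. The normal decline in stability at 5°C and 10°C helps define the curvature, and dropping it would cost precision. Use all eight temperatures.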